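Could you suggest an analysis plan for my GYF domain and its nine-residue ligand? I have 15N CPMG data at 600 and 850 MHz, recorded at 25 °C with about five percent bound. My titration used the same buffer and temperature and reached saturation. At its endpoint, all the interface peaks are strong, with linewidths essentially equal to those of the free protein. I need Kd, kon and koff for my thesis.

The ordinary two-state fit suits your data. It becomes misleading when a peptide exchanges between bound conformations and raises the bound R2, because a shared R2 then forces the population down and Kd up. That would leave interface peaks weak at saturation. Yours are strong and narrow, so sharing R2 is reasonable.

First, select residues with clear dispersion and fit both fields together. Float a global kex and bound fraction pB, one |Δω| in ppm per residue, and one R2 per residue and field that serves both states.

Next, use your total domain and ligand concentrations, P and L, to obtain Kd = (1 − pB)(L/pB − P). The rates follow as koff = (1 − pB)kex and kon = koff/Kd. Include concentration uncertainties in the error bars, since they feed directly into Kd.

Finally, compare the fitted shifts and Kd with the titration, as you would for any dispersion analysis. If they agree, report these values. Nothing you describe calls for extra relaxation parameters or a third state.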